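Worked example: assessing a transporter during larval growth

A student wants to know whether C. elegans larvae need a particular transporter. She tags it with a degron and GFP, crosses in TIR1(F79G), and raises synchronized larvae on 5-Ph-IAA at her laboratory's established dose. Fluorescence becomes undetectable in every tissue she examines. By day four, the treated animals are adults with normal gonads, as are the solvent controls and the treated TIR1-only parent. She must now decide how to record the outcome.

Begin by identifying the receptor and its ligand. With wild-type TIR1, both IAA and K-NAA are in routine use, and they can produce different phenotypes from the same target despite similar GFP loss. A negative in that system should be accepted only after each compound has been tried separately at 4 mM with its own control.

This student is using TIR1(F79G), whose binding pocket was engineered to accept 5-Ph-IAA. The choice between IAA and K-NAA does not arise, and adding millimolar plates of those compounds would not be a meaningful check on her result. She should interpret the experiment in the ordinary way for her system.

She has used the intended ligand, verified depletion in several tissues, followed development to adulthood, and found the controls healthy. She can therefore record "no requirement for larval development detected," giving the TIR1 transgene, ligand concentration, starting stage, and number of animals scored. As with any depletion experiment, protein below the detection limit might still be sufficient. If an important claim depends on the transporter being dispensable, she should confirm it with a null allele.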